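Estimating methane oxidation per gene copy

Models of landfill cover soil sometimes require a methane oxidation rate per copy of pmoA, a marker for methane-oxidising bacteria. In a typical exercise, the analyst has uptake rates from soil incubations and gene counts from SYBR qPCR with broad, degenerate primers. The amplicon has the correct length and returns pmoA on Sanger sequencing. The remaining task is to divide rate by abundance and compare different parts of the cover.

The denominator needs checking first. SYBR registers unrelated amplicons along with pmoA, and an inflated count makes the rate per copy too small. Neither a gel nor a Sanger trace reliably exposes a mixture of many rare products of similar length.

Measure background in nearby soil unexposed to landfill gas, then deep-sequence high, low and background products using adapter-tagged primers in unchanged proportions. Cluster the merged, filtered reads at about 97% identity, and assign them through a general nucleotide search and a tree of verified genes.

Let f be the fraction of filtered reads that are target, evaluated with and without unresolved reads counted as target. For rate R and apparent count N, compare R/N with R/(N × f). If f is one half, the estimate doubles. This shows sensitivity only, because library preparation changes read proportions.

When f is low, or adjustment erases the difference from background, redesign the primers around confirmed local sequences before fitting the model. The concern is smaller for probe assays and primers already validated by deep sequencing in similar soils.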